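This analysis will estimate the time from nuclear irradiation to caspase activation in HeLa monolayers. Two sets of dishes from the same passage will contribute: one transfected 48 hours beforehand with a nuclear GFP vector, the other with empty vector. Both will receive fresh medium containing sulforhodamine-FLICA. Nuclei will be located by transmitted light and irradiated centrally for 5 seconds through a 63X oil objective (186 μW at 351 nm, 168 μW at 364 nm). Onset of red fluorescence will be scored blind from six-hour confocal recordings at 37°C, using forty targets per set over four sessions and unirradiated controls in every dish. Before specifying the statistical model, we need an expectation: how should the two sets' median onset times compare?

The main thing that could separate your two sets is GFP acting as a photosensitiser, since it sits exactly where you aim. To shift the median, it would have to add appreciably to the damage the beam causes anyway. You are delivering 354 μW for 5 seconds, or about 1.8 mJ, into a tiny spot. That is an enormous local UVA dose, capable of damaging DNA both directly and through endogenous absorbers. The usual enhanced GFP absorbs weakly at 351 and 364 nm, its protein barrel makes it a poor source of reactive oxygen, and it should bleach quickly at the focus. Its contribution is likely to be small. A DNA-bound UV absorber such as Hoechst would be another matter, but locating nuclei by transmitted light avoids that.

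Transfection can also stress cells and prime them for apoptosis. However, both sets receive reagent and plasmid, recover for 48 hours and get the same fresh medium, including any photoactive riboflavin. That leaves the burden of expressing GFP, which HeLa cells generally tolerate at moderate levels. A few very high expressers would barely move a median, and your unirradiated controls would reveal substantial toxicity.

FLICA also does more than report. It irreversibly inhibits the caspases it labels, and unbound probe contributes red background, so visible onset can lag behind the first activation. This affects the absolute time, but it should do so equally in both sets. With ordinary green or yellow excitation of sulforhodamine, GFP should add negligible signal to that channel.

I would expect the two median onset times to be about the same, with any GFP effect small relative to the variation between cells. Specify the model around a time ratio near one, account for dish and session, and treat cells still negative at six hours as right-censored. Describe the endpoint as time to detectable FLICA labelling.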